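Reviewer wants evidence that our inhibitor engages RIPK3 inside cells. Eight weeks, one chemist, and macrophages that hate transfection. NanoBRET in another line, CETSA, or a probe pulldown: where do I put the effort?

Put the effort into NanoBRET in HEK293 cells. It measures binding in live cells, avoids transfecting macrophages and should satisfy the request unless the reviewer specified endogenous protein. CETSA can stay flat with real RIPK3 binders, including the standard inhibitor GSK′872, so you would probably have no positive control. Developing a pulldown probe could consume all eight weeks.

This week, confirm availability of a RIPK3 NanoLuc construct and compatible tracer, and check that your reader has suitable filters, typically 450 nm and 600 or 610 nm long-pass. Check species too, because RIPK3 inhibitors can differ sharply between human and mouse, and a mouse construct may need its own validation.

Use weeks two to four to establish the assay. Transfect overnight, titrate the tracer and choose a concentration at or below its EC50. Then run ten inhibitor concentrations with a two-hour incubation, alongside GSK′872, a no-tracer control and an inactive analogue, which is the best use of your chemist. Aim for three independent runs by week six. Check viability, since some RIPK3 inhibitors trigger apoptosis.

In parallel, connect binding to function in your macrophages. Induce necroptosis with LPS plus zVAD, or TNF, Smac mimetic and zVAD, and show that phospho-RIPK3, phospho-MLKL and death fall over similar concentrations. Preserved RIPK1 S166 phosphorylation in the TNF experiment argues against an upstream effect.

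Try CETSA with your own inhibitor if you have no NanoBRET window by week four, or start there if endogenous engagement is required. Treat macrophages for an hour, heat for three minutes across 40 to 60 °C and blot soluble RIPK3. A dose-dependent shift is good evidence, while no shift is inconclusive, so have binding data on recombinant RIPK3, where GSK′872 works as a control, ready to support your phospho-blots. I'd choose the pulldown only if you already have a validated, cell-permeable probe that the parent compound can compete off, since capture from lysate alone won't answer this reviewer.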